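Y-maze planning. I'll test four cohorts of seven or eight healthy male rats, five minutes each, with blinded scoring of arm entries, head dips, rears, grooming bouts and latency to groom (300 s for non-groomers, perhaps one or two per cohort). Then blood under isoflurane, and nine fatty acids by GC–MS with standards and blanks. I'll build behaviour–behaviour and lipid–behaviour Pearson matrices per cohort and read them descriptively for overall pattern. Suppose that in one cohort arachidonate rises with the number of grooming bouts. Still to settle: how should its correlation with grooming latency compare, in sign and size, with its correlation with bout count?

I start with how the two grooming measures are linked. In a fixed five minutes, a rat that begins early has more time to accumulate bouts, and a rat inclined to groom will tend to do so both sooner and more often. Latency and count should therefore correlate negatively, and a lipid that tracks one should tend to track the other in reverse.

My main hesitation is the 300 s assigned to non-groomers, since one or two extreme points among seven or eight can dominate a Pearson coefficient. But those rats also have zero bouts, and they really did go longest without grooming, so the substitution reinforces the inverse relation. It can change the size, particularly if all the others groom early and latency becomes almost a yes-or-no measure. To reverse the sign, I would need something like non-groomers with high arachidonate, which would itself work against the positive correlation with bouts. That is possible if the correlation is weak, but unlikely if it is clear.

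For a rough size, if arachidonate correlates with bouts at +0.7, and bouts with latency at −0.7 to −0.8, I get about −0.5 to −0.6, assuming no separate link between the lipid and latency.

So I expect the latency correlation to be negative and broadly comparable in size, probably somewhat weaker, without being an exact mirror. I would keep the 300 s convention, mark the non-groomers on the scatterplot, and read the two opposite-signed cells as one grooming association, since they are not independent evidence.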